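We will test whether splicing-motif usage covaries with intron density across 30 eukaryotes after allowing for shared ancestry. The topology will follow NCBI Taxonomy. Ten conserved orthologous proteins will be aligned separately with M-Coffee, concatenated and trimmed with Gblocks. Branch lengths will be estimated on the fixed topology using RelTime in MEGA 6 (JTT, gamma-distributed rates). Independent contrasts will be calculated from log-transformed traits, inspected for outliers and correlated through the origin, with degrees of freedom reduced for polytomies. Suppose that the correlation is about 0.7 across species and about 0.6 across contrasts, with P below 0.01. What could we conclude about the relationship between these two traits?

Besides correcting for repeated substitutions, the JTT model influences the weight of each contrast through the branch lengths. Another model could lengthen deep branches relative to shallow ones. However, uniform rescaling leaves the correlation unchanged, and contrasts are divided by the square root of summed branch lengths, so even a 20% local error changes a contrast by only about 10%. With the topology fixed, erasing a correlation of 0.6 would take severe distortion or a few dominant contrasts, which the outlier inspection should expose.

Gblocks also removes fast-evolving sites along with doubtful alignment, which can shorten shallow branches. This too should only modestly reweight the contrasts, and it does not touch the trait values. Unresolved NCBI nodes could overstate the independent information available, but the reduced degrees of freedom allow for that.

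The supported conclusion is that splicing-motif usage, as measured, is positively associated with intron density, and that shared ancestry alone does not explain the association. Lineages that evolved higher intron density tended also to evolve greater motif usage, with roughly 36% of the variation in contrasts shared. The small fall from 0.7 to 0.6 is unremarkable. The result does not establish which trait drives the other, or whether both respond to a third factor.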